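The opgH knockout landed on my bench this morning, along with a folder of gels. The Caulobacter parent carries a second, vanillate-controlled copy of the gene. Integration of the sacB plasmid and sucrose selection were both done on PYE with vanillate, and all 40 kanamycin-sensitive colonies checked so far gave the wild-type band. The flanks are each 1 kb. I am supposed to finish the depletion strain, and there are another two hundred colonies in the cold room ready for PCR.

Those colonies can stay in the cold room. With matched flanks I would expect about half to be deletions. The probability of no hits among n independent colonies is (1−f)^n, which is about one in a trillion for f = 0.5 and n = 40. Bad luck is not a credible explanation.

My first suspect is PYE. It can support a completed OpgH depletion strain perfectly well with inducer and still yield next to nothing during construction. Perhaps cells with altered glucan synthesis cannot withstand low osmolarity and selection together. I should restart from the parent in M2G, working at 30°C.

First, I need liquid and solid medium containing 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM each of MgSO4 and CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose. For plates, these go into autoclaved, cooled water agar at 1.5% final.

Next, I repeat the transformation with M2G plus 0.5 mM vanillate for recovery, kanamycin selection, nonselective outgrowth, sucrose plating and patching. I cannot tell where the cells are lost, so no step gets PYE. Vanillate stays in because depletion kills in minimal medium too. Each round of plates will probably take three to five days.

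Then I run PCR from outside the flanks on roughly 24 colonies that resist sucrose and have lost kanamycin resistance. Another blank would mean a frequency under about 12% and send me back to the medium and the complementing copy.

Finally, I spot dilutions of any hits with and without vanillate and examine the cells. I want normal shapes with inducer, and swelling near the stalked pole about five hours after washout in PYE.

Verified isolates can live in PYE with vanillate until they need another construct, when they go back into M2G. The support for this switch is qualitative, and M2G also alters nutrition and growth rate, so success would not prove the osmotic explanation.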